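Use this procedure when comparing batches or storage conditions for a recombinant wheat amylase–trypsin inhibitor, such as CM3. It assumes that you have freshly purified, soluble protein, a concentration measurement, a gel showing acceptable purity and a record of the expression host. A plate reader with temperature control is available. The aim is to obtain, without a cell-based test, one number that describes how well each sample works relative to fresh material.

1. Select the enzyme from evidence for your subunit in your host, because this decides whether you will have any baseline. CM3 from human 293T cells, and 0.19, CM1 and CM3 from Pichia, can be inactive against both α-amylase and trypsin from the outset. Insect amylase is no assured remedy. For 293T-derived CM3, begin with α-glucosidase. Reserve amylase for native wheat material and recombinant preparations shown to inhibit it.

2. Remove or match Tris, imidazole, glycerol and sugar lyoprotectants, which can themselves alter glucosidase rates.

3. Make yeast α-glucosidase to about 0.1 U/mL in 100 mM phosphate, pH 6.8. Adjust it to give straight progress curves so that slopes are comparable.

4. Combine 50 µL with 50 µL of each inhibitor dilution for 10–15 minutes at 37 °C to allow binding.

5. Start the reaction with 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside and monitor 405 nm for 20 minutes. Stay near or below Km, as surplus substrate can conceal competitive inhibition.

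6. Deduct no-enzyme slopes to remove background, then compute I = 1 − (sample rate / matched-buffer rate).

7. Run a pilot before storing anything, because support for this target is slender and may not transfer between subunits, hosts or enzyme sources. Require a dose response from fresh protein, inhibition by acarbose and an inactive mock purification. Set your dilutions from this pilot.

8. If fresh protein fails, try a second α-glucosidase source. Assess structure separately by circular dichroism, since absent inhibition does not establish misfolding.

9. Express remaining activity as 100 × IC50(fresh) / IC50(stored). Where 50% inhibition is out of reach, use 100 × I(stored) / I(fresh) at a single dose in the roughly proportional range, because a plateau hides losses.

10. Record the result as enzyme inhibition only, since it measures neither IgE binding nor innate immune activity.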